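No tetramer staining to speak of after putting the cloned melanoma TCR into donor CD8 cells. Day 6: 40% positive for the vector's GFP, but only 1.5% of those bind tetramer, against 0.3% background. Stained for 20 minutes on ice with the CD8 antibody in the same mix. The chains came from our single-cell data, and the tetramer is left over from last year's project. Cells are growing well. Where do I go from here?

I'd suspect the staining first, because tetramers deteriorate in storage and some CD8 antibodies block their binding. Confirm that the peptide and HLA allele match this TCR, then restain the cells you have.

Pretreat with 50 nM dasatinib for 30 minutes at 37°C to limit TCR internalization. Spin the tetramer to remove aggregates, and add it alone at about 2 and 10 µg/mL for 30 minutes at room temperature. Then add CD8 antibody for 20 minutes on ice, leaving it out of one tube. Include cells known to bind this tetramer, perhaps frozen from last year's project. If those fail too, replace it.

The next possibility is poor surface expression, since GFP only shows that the vector is expressed. In the same session, stain for mouse TCR beta if you used murine constant regions, or otherwise the relevant V beta, comparing GFP-positive and GFP-negative cells. If it is low, sequence the construct and check both reading frames and the 2A junction. An intact construct points to competition or mispairing with the endogenous TCR, which murine constant regions, an extra disulfide or TRAC/TRBC knockout should improve. Make sure the guides spare your transgene.

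Finally, the chains may be the wrong pair or recognize something else. Revisit the single-cell data for doublets or a second productive alpha, and check that the pair recurs in several cells. Unless the original cells were tetramer sorted, their specificity is still an assumption.

The most useful parallel test is an overnight coculture with HLA-matched cells (T2 for HLA-A2) pulsed with 1 µM cognate or irrelevant peptide, reading CD137 on GFP-positive cells. A specific response means the TCR works, and you need fresh tetramer or a dextramer for a weak binder. If there is no response, test each candidate alpha in TCR-deficient, CD8-expressing Jurkats, against both peptide and the patient's tumor if available, before using more donor cells.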